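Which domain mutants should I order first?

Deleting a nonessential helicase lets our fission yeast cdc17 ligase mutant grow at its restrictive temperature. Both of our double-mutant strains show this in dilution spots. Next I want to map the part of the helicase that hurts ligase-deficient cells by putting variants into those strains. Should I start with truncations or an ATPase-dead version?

Hold the order until you know those strains still lack ligase. An unstable ligase can be restored by acquired suppressors, which a mutagenic, slow-growing strain both produces and favors. That can happen in two strains independently, leaving you no helicase effect to map.

Warm both strains, the cdc17 parent and wild type to restrictive temperature until the parent's ligase disappears. Run a ligase western with a loading control. If your strains retain the protein, they cannot reveal what hurts ligase-deficient cells. Otherwise, confirm that the full-length helicase reverses rescue, then try the ATPase-dead version.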